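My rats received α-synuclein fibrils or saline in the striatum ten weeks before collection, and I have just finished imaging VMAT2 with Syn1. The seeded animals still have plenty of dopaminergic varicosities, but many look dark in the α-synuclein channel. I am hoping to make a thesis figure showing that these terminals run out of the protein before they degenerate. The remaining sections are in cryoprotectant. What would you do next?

Retrieve those sections and find out whether the varicosities also look dark with an antibody against residues 130–140. Syn1 needs access to residues 91–99, which aggregation may obstruct, so your images fit either departed or hidden protein.

1. Run neighboring series from all rats, pairing VMAT2 with Syn1 in one and with a rat-reactive C-terminal antibody in the other. Verify pathology by staining pSer129 separately.
2. Select and count varicosities by VMAT2 alone, then measure their α-synuclein above background.
3. Using one average per rat, compute 100 × (1 − seeded mean / saline mean) for each antibody.
4. Score positive fractions against fixed thresholds from each antibody's negative control. Look for agreement in saline rats, and test nearby thresholds.

Build the figure around both intensity losses, since counts of dark terminals can depend heavily on the antibody. If the C-terminal signal weakens but persists, write that terminals retain a reduced amount. Masking is only a candidate explanation for any discrepancy, as affinities vary and truncation can remove the C-terminus too.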